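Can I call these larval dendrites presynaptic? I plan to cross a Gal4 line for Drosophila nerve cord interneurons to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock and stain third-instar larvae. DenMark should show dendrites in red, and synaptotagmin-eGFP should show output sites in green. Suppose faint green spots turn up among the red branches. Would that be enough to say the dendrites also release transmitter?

**Best answer:** No. In adult flies, that stock gives green subesophageal zone staining with different taste projection neuron drivers, whether their dendrites or terminals lie there. Stray reporter expression is the suspected cause, and if larvae share it, you could mistake background for synapses.

Stain several larvae lacking Gal4 alongside yours, matching reporter copy number and imaging settings. For signal clearly above those controls, first try a third-color membrane label, then tagged Bruchpilot-short, a release-site marker, with its own driverless control. Claim output only where both agree with the green spots.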